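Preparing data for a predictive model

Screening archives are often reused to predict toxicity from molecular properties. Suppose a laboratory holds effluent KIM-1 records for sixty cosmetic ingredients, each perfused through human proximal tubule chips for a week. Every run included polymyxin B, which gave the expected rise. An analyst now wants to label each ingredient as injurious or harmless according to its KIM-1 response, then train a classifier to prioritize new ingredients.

Label the flat responses "undetermined" before training. KIM-1 can remain unchanged at tenfold a cell-killing concentration, and polymyxin B demonstrates sensitivity only to its own kind of damage. The classifier could therefore learn to call injurious ingredients harmless. How often such misses occur is unknown.

To resolve a label, repeat the chip exposure with controls, stain for dead cells and nuclei at every dose, and calculate percent viability as 100 × (nuclei − dead cells) / nuclei. Verify delivery by LC–MS/MS of inlet medium, effluent and lysates. Assign "no detectable injury" only when viability holds and exposure is confirmed.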